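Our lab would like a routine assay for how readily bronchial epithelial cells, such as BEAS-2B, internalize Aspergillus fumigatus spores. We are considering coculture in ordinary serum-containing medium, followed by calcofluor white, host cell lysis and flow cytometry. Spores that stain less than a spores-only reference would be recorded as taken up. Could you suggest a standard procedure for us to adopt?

Base the procedure on where spores are. With BEAS-2B cells and serum, most spores score as calcofluor-negative although they remain outside. A spores-only reference makes uptake look far too high, even with the same medium and incubation time.

Apply calcofluor to the spores before coculture. Afterward, fix the cells, label their membranes with fluorescent wheat germ agglutinin, and image their entire volume in confocal z-stacks. Record spores within the three-dimensional cell boundary as a percentage of all cell-associated spores, and make that your lab's default measure.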